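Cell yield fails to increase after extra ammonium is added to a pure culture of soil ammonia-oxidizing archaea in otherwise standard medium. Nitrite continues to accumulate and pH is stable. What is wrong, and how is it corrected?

Most likely ammonium is no longer what limits growth, and the cells are oxidizing it without making biomass. Standard media are designed for a millimolar or two of ammonium, so adding more can expose another limit. Nitrite then stops being a measure of growth. The symptoms alone don't identify the limit, but there are four good candidates.

I'd check pyruvate first if the strain depends on it, as Nitrososphaera viennensis does. It scavenges hydrogen peroxide, which pure cultures have no partner bacteria to remove, and is consumed in doing so, so demand grows with the ammonia oxidized. Supply sodium pyruvate at no less than half the total molar ammonium, including feeds, so 5 mM for 10 mM. This is a working recipe for N. viennensis and the exact minimum is unknown, so confirm recovery by counting. Watch for bacterial contaminants, which pyruvate encourages. Catalase is an alternative, replenished during long runs.

Next is inorganic carbon, especially in an aerated culture. These organisms fix bicarbonate, and a pH held steady by HEPES or hydroxide can hide its loss. Add 2 mM sterile sodium bicarbonate with the feed, or supply about 0.5% CO2 under pH control. Third is a shortage of copper or iron, corrected with one extra standard dose of the trace element and iron stocks. Avoid large excesses, as copper is toxic. Finally, accumulated nitrite or a large ammonium dose can inhibit growth, at levels that depend on strain and pH, though 10 mM nitrite is unlikely to stop N. viennensis. Feed in steps of about 1 mM, and for sensitive strains dilute or exchange the medium when nitrite reaches several millimolar.

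To tell these apart, split an active culture nearing its plateau into duplicate bottles, all with ammonium. Give them nothing further, pyruvate, bicarbonate, metals or all three. Also inoculate fresh medium with and without nitrite at the plateau concentration. Follow cell counts or protein for a week or two. A supplement that restores growth identifies the shortage, while poor growth in the nitrite-spiked medium indicates inhibition. Check the plateau by microscopy too, since clumps, wall growth or a saturated cytometer can conceal real growth, and optical density is unreliable in such thin cultures.

If nothing raises the ceiling, use more volume or repeated batches. Harvest 80 to 90% just before counts level off, typically at around 2 to 3 mM nitrite, and refill with warm medium.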